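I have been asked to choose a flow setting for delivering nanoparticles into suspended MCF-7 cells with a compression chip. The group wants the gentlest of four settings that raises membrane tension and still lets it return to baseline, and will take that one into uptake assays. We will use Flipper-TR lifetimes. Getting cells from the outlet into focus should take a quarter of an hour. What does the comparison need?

My choice depends on catching the response, and after fifteen minutes all four settings could look inactive. In these cells, paraformaldehyde added about a minute after compression captures a lifetime rise of roughly a tenth. Ten minutes later there is no rise left to capture.

I will stain live with 1 µM probe for 40 minutes at 37 °C. For each setting, I will fix aliquots untreated, at one minute and ten minutes after that, all in 4% paraformaldehyde for 15 minutes at room temperature. After two PBS rinses, I will image them and divide each lifetime by that of the fixed, untreated control.

Would I really be ranking tension? Most likely I would, through its effect on lipid packing, although cells porated by fast flow might react differently to fixative.

Before using the chip, I will check that cells in 0.5× PBS read longer than those in 1×, both live and fixed. Provided they do, I will send forward the gentlest setting with a clear early rise and a late return to baseline.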